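Dear student,

A stimulus chosen for a sensitive responder can leave a less sensitive one at baseline, turning a difference of degree into an apparent difference of kind. Grow embryonic neurons on stripes of a guidance protein, and one population avoids them while another seems oblivious. Coat with five times as much, and the second population accumulates there. It could respond all along, but the first dose probably produced too little signalling to stop its migration.

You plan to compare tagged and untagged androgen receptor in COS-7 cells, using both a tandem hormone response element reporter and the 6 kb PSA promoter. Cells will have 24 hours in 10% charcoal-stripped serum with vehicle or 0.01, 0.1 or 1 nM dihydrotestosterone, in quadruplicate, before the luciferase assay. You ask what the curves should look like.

Your two readouts share one top dose, and nothing guarantees that it clears both thresholds. The tandem reporter may behave like the neurons that avoid weak stripes, and PSA like those that wait for stronger ones. You might then decide that neither receptor works on a natural promoter, and learn nothing there about the tag.

Which promoter lags is a matter of observation, and receptor affinity won't tell you. At 1 nM, expect perhaps twentyfold induction from the tandem elements but under twofold from PSA, which can nevertheless respond strongly at 10 nM. Other groups' results are mixed, so verify this with untagged receptor first. Extend the series through 2, 3, 5, 10, 30 and 100 nM, leave the fitted slope free, and assess the tag over each promoter's own rising range.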